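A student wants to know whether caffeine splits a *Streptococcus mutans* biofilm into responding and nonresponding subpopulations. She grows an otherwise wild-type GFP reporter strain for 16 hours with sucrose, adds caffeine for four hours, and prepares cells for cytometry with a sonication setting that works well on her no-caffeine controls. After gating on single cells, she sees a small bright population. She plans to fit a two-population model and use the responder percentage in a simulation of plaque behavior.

**1. Her sonication setting was validated only without caffeine. Why does that matter for the model?**

Caffeine can toughen established biofilms within hours, apparently through GbpC, an induced lectin linking cells to matrix glucans. Surviving aggregates fall outside her gate. If they contain the strongest responders, the simulation inherits too low a percentage.

**2. What should she do before fitting?**

She should try 4, 8, 12 and 16 ice-cold, 10-second cycles on both groups. In three or more transmitted-light fields per sample, she should measure the share of cell area in objects larger than pairs, allowing that thick clumps are underrepresented. She should then repeat the experiment, giving every sample the shortest routine that disperses the toughest condition. Aggregation must be similarly low across groups, with control viability and GFP preserved.

**3. Could she correct the existing percentage instead?**

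No, because the individual brightness of the excluded cells is unknown. Selective loss of responders is plausible but unmeasured. She can check by seeing whether the bright fraction grows as dispersal improves.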